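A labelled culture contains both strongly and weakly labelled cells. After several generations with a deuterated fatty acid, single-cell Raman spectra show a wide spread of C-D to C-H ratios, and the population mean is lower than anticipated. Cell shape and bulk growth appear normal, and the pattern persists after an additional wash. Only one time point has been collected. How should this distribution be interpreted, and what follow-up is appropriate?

The likeliest explanation is real variation in how much supplied fatty acid cells use relative to their own synthesis or unlabelled lipid in the medium. Normal bulk growth is compatible with this, and persistence after washing argues against loosely bound label. One time point cannot establish stable subpopulations.

Label depletion comes next, since cells that keep dividing dilute their deuterium. A nongrowing minority or uneven storage in lipid droplets could also widen the spread. The low mean may partly reflect protein C-H, which fatty acid feeding barely replaces.

First check the measurement by remeasuring some cells, plotting the ratio against total signal, and using unlabelled cells to set the baseline. If the spread exceeds that noise, sample about 100 cells at each of several times over four or five generations, with and without replenishing the label. Supply it on fatty-acid-free albumin and start from an exponential culture.

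If replenishment raises and narrows the distribution, supply was limiting. A weak fraction that shrinks as the culture expands suggests nongrowing cells from the inoculum. If the spread persists, regrow and label several clones: differences between them suggest heritable variation, while the same spread within each indicates changing physiological states. GC-MS of the phospholipid fatty acids will establish whether membrane incorporation is actually low.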